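When does one band hold two things?

On blots of cells expressing the enzyme TTLL11, an antibody against glutamate chains marks both tubulin and an unidentified protein running between tubulin's two forms. Measure that region as a whole, and mutant enzymes that modify tubulin poorly still look active.

On gels of large bacterial plasmids, a circle opened by a nuclease can travel as far as a linear plasmid of similar length. The two are counted as one until sequencing or specific probes distinguish them.

In both cases, whatever arrives at the expected position receives the expected name.

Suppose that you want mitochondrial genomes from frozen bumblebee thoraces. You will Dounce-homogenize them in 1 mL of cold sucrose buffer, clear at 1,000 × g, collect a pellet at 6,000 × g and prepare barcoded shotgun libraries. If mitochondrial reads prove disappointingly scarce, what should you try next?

A pellet, like a band, gathers things that move alike. Here the interval between spins is the gel position, mitochondria are the expected occupant, and nuclear material may be the unnoticed one, making the pellet less pure than assumed.

In moth thorax, much nuclear DNA survives 1,000 × g, and the 6,000 × g pellet is no richer in mitochondrial DNA than whole tissue. Suspect this in bees and test it. Recognizing a contaminant can rescue a gel reading, but saving reads requires removing it.

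1. Reserve some homogenate and clear the rest at 1,000 × g. Run all spins for 10 minutes at 4 °C.
2. Spin separate portions at 2,000, 4,000, 6,000 and 8,000 × g.
3. Spin each supernatant at 13,000 × g.
4. Compare all pellets with homogenate by qPCR for a mitochondrial and a single-copy nuclear gene.
5. Choose the force giving the best final ratio with enough DNA, discard its intermediate pellet, and pilot-sequence the final one.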